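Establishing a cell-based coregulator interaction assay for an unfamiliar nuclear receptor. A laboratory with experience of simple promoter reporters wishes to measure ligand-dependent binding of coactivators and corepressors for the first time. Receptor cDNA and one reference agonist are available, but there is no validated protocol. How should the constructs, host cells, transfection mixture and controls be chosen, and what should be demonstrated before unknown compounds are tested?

A mammalian two-hybrid assay is the easiest starting point, since it uses existing reporter skills. Fuse the coregulator interaction domains to the Gal4 DNA-binding domain, and the receptor hinge and ligand-binding domain to VP16. This orientation avoids mistaking the receptor's own activation function for recruitment. Begin with SRC-1 or SRC-2, plus NCoR and SMRT.

HEK293T cells in charcoal-stripped serum are a good default because they transfect well. Per 96-well, try 50 ng UAS-luciferase, 10 ng of each fusion and 5 ng Renilla, with carrier to 100 ng. Titrate each fusion from 2 to 40 ng, add ligand the next morning and read 18 to 24 hours later.

If the receptor partners with RXR, pilot each coactivator with and without about 5 ng unfused RXRα. Although Gal4 supplies the DNA binding, FXR can give false negatives without added RXR, possibly because dimerisation supports coactivator binding. Your receptor may not need it, but if it helps, keep the dose constant across compounds and controls.

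Test each fusion against the opposite empty vector, with and without ligand. Include a known interacting pair, a coregulator with mutated binding motifs, and Gal4-VP16 to reveal toxicity or luciferase effects.

Before testing unknowns, demonstrate fusion expression, saturable agonist-driven recruitment that the motif mutations abolish, a consistent EC50 over three days, and solvent tolerance. For screening, aim for a Z′ above 0.5. Corepressor release requires measurable basal binding, and some receptors bind corepressors well only with an antagonist.

If the window stays small, swap the fusion orientation. Split luciferase is the better alternative for kinetics or full-length proteins.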